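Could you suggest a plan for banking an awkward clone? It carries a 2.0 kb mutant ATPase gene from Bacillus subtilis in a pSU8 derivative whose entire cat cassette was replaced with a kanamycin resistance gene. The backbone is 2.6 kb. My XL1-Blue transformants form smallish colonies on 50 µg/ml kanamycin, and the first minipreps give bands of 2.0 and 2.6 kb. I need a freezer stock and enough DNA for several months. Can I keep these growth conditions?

Yes, you can keep them. A mutant ATPase in this vector family and host would concern me if you were selecting for the Tn9-derived cat gene. Routine chloramphenicol doses can then favour plasmids with host IS10 inserted just upstream of cat, which lengthens the backbone by 1.3 kb, and starting at about 10 µg/ml chloramphenicol reduces the risk. Your plasmid has no cat cassette and your cells never meet chloramphenicol, so that selection cannot operate. The low-dose advice has not been established for other antibiotics and gives no grounds for cutting your kanamycin.

I would follow the ordinary procedure for a mildly burdensome clone.

1. Save some of your first minipreps as reference DNA.
2. Streak three or four typical transformants on fresh LB agar with 50 µg/ml kanamycin. Include untransformed XL1-Blue to check the plates. Avoid unusually large colonies, which may have inactivated the insert.
3. Grow one colony from each streak overnight in 5 ml of LB with the same kanamycin concentration.
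4. Freeze part of each culture at −80 °C in 15% glycerol, and miniprep the remainder.
5. Digest the new DNA beside the reference. Keep clones that give just the 2.0 and 2.6 kb bands.
6. Sequence the whole insert and its promoter to confirm the intended mutation and exclude small deletions or additional changes.
7. Streak the stock of a verified clone, grow a short starter culture, and dilute it 1:1000 into the volume your midiprep kit recommends, still at 50 µg/ml. Harvest after overnight growth.
8. Check the final DNA by digest and sequencing, then store it in aliquots at −20 °C.

When you need more, return to the frozen stock instead of keeping a culture going. If the bands and sequence match your design, the clone is ready to use.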